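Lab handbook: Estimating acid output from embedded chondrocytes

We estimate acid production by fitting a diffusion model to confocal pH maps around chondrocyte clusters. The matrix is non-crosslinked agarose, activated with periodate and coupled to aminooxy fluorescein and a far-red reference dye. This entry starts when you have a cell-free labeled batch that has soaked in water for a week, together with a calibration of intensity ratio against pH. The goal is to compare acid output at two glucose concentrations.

Purify the batch by dissolution and precipitation before adding cells. Even after days to weeks in water, much of its fluorescence can come from unbound dye. Periodate activates only chain ends, so a small residue rivals the scarce attached label. Free dye can shift the ratio as it escapes, distort the fitted acid output and affect the cells.

These volumes suit 150 mg of dry agarose, or about 10 g of 1.5% gel. Scale by dry mass, exclude light and use solvent-resistant filters.

1. Filter, then rinse with 100 mL water, 150 mL acetone and 5 mL DMSO to remove accessible dye and displace water.
2. Dissolve completely in 20 mL DMSO, allowing about 90 minutes. This disrupts the hydrogen-bonded network and probably frees retained dye, so leave no lumps.
3. Add acetone until no more dense solid forms, which recovers the polymer.
4. Filter, rinse with 100 mL acetone and soak overnight in 200 mL acetone. Keep both dissolution and soaking, because their separate contributions are unknown.
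5. Filter and rinse away the soaking liquid with 50 mL water, then 100 mL acetone. Air-dry for two days and store sealed at 4 °C.
6. Dissolve a portion in boiling water, cast at 1.5% and cover with water. You must test the gel itself, because clean washes can miss slow release.
7. Measure fluorescence recovery after photobleaching for each dye. Focus the confocal about 100 µm above the glass, record a baseline, bleach a 10 µm spot and follow it for about 500 seconds. Repeat at several spots, extending one run to 1–2 hours to catch slow movement.
8. Calculate R(t) = [I(t) − I₀]/[Ipre − I₀], using the intensities before (Ipre) and immediately after (I₀) bleaching. The plateau estimates the mobile fraction and should be indistinguishable from zero. Water-washed gel provides a positive control.
9. Repeat the purification if spots recover or resist bleaching, since either suggests free dye.

The supporting evidence is limited, so check every batch. Do not apply this treatment to crosslinked agarose, solvent-sensitive ligands or gels containing cells.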